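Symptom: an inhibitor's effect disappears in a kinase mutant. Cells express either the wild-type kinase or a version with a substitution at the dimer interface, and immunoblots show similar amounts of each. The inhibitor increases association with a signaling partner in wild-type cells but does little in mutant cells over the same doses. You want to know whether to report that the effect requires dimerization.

An interface mutation can weaken drug binding from outside the pocket, so the missing response may reflect lower occupancy despite matched expression. Titrate each inhibitor against a fluorescent ATP-site tracer on both purified kinase domains, keeping protein well below the IC50. Determine each protein's tracer Kd and calculate Ki = IC50 / (1 + [tracer]/tracer Kd). If the mutant binds more weakly, extend the cellular doses accordingly and treat the loss as confounded. Claim support for dimer dependence only when that compound's binding is preserved and a cellular assay shows that dimers are eliminated.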